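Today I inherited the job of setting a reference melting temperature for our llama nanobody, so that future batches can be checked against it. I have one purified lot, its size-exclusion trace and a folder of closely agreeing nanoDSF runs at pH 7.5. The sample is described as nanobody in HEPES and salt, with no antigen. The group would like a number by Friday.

I could average those runs, but they all share one stock. If its surface residues picked up zinc during purification, every Tm could be inflated, and a cleaner batch might later fail my specification. Having no known metal site doesn't exclude that. I don't know how likely it is, so I need a paired test.

I'll leave half alone. For the rest, I'll wash Chelex, equilibrate it until it holds pH 7.5, and gently mix protein and buffer separately with 50 mg/mL for an hour. Any ligand we include later needs treating too. Once the resin is out, I'll use metal-free tubes, recheck pH and concentration, and melt matched triplicates on the same ramp.

The deciding number is untreated Tm minus treated Tm. If it clearly beats the scatter, I'll see whether 1 mM EDTA agrees and whether a second treatment leaves Tm unchanged. Could I simply have damaged the protein? Recovery with one equivalent of zinc would argue otherwise.

The treated Tm will be our reference, with the treatment written into the batch test.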